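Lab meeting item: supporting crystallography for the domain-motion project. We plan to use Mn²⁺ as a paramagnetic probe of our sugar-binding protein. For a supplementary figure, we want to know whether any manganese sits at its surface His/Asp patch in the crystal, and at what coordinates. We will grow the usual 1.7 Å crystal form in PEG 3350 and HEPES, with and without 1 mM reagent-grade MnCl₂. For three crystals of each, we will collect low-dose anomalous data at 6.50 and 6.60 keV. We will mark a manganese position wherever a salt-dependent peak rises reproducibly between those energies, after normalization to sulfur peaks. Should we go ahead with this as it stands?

Your assignment depends on manganese being the only plausible element whose anomalous signal jumps between the two energies. Its K edge lies near 6.54 keV, so 6.50 and 6.60 keV bracket it with room for chemical shifts. Across that interval, its anomalous scattering rises from about half an electron to about four, while sulfur stays near 0.8 and makes a sound internal reference.

A His/Asp patch could certainly pick up zinc, nickel, copper or iron from reagent-grade salt or PEG, and these often bind more tightly than manganese. But their K edges all lie above 6.60 keV, so their peaks would stay essentially flat, as would those of calcium and chloride. A contaminant could give you a salt-dependent peak, but it would fail your energy test.

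Weak occupancy is also plausible at 1 mM. However, a quarter-occupied, well-ordered site would gain roughly one sulfur's worth of signal, so your sulfur peaks show you the approximate detection limit. HEPES and PEG are poor competitors for the metal. Absorption and radiation damage matter at these wavelengths, but absorption changes little between such close energies, and low doses, sulfur normalization and three crystals per condition make a reproducible, severalfold artificial rise very unlikely.

Finally, lattice contacts can create or block a surface site, which would matter if you were using the structure to establish where the probe sits in solution. You are asking only whether and where manganese is detectable in this crystal, and the measurement answers that directly.

I see little risk of marking a false manganese position with this design, so go ahead as it stands.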